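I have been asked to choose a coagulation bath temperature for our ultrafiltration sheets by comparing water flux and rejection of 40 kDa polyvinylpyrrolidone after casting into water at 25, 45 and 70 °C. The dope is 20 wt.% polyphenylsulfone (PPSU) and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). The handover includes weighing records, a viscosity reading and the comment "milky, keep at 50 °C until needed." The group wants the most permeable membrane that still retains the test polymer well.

Before I compare baths, I need a uniform dope. Otherwise, differences between sheets could simply reflect how far it had separated when I poured it. This mixture demixes on heating, and at our composition it is two-phase from 20 °C to about 200 °C. Keeping it at 50 °C will never clear it. It homogenizes if chilled and brought back only to room temperature, where separation resumes slowly enough for casting.

My preparation will run as follows.

1. For 100 g, I will stir 20 g PPSU and 13 g F127 vigorously in 67 g NMP at 120 °C for about 5 hours.
2. I will degas the closed flask at 60 °C for about 12 hours, cool it to ambient and gently remix any layers. That ends all heating.
3. I will chill it, sealed, to about −16 °C and keep it even if it gels. No hold time is established, so I will start with overnight and try shorter holds on aliquots.
4. I will give it a few hours to reach 20–25 °C unaided, unopened to exclude condensation.
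5. I will check for transparency, smooth flow and the absence of layers or lumps. Remaining haze calls for a longer chill.
6. I will cast promptly with room-temperature glass and blade, following turbidity in a spare vial so that every sheet is made while the dope is clear.

Only then can I vary the bath. At this loading, I expect hotter water to raise flux, perhaps approaching double, at a cost of roughly five to ten percentage points of rejection. Thermal demixing alongside solvent exchange may be the reason. The evidence is thin, and the flux trend reverses at 5–7 wt.% additive, so I will measure flux at 1 bar and rejection on replicate sheets before recommending a temperature.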